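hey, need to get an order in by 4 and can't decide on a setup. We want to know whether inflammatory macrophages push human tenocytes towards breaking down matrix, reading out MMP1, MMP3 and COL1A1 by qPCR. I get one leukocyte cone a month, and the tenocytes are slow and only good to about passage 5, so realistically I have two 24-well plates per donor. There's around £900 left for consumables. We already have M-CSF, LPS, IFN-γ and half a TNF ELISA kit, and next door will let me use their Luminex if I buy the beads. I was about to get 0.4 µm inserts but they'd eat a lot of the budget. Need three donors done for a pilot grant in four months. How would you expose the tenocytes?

Skip the inserts and use conditioned medium. Your question runs one way, and frozen medium lets you treat the tenocytes whenever they're ready. Spend the money on RNA extraction, reverse transcription, qPCR mix, primers and low-binding tubes, and leave the Luminex for the grant.

For each cone, I'd do the following:

- Isolate monocytes by adherence and differentiate for six days in 50 ng/mL M-CSF.
- Leave half unstimulated (M0) and give half 100 ng/mL LPS plus 20 ng/mL IFN-γ for three to four hours. Keep the pulse short, since washing at 24 hours can discard the early TNF and IL-1β that drive MMP expression.
- Wash three times, then collect for 24 hours in tenocyte base medium with 1% FBS, at about 1 mL per million cells.
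- Spin, freeze single-use aliquots at −80°C, and confirm activation with your TNF ELISA, saving strips for later donors. For the first donor, assay the pulse medium too, and shorten the pulse if most of the TNF is there.
- Treat passage 3 to 4 tenocytes at about 80% confluence with 50% conditioned medium, keeping serum equal throughout.

Four conditions in triplicate at 24 and 48 hours fill one plate, leaving the second for a repeat or a 25% dose. Use plain medium, M0 medium, inflammatory medium and a carryover control from cell-free wells taken through the same stimulation and washes, since tenocytes can respond to LPS themselves. If you can afford a small vial of IL-1β, 1 ng/mL on the spare plate makes a good positive control for MMP1 and MMP3.

Three cones take three months, so freeze early-passage tenocytes now and take the first donor right through qPCR to catch problems. Use two reference genes and count donors as your n. Save the tenocyte supernatants too, so you can measure MMP protein later.

Inserts become worthwhile if you later want to study feedback onto the macrophages or short-lived mediators, and direct co-culture if contact matters, though you'd then need to separate the cells for qPCR. Neither needs to be in today's order.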